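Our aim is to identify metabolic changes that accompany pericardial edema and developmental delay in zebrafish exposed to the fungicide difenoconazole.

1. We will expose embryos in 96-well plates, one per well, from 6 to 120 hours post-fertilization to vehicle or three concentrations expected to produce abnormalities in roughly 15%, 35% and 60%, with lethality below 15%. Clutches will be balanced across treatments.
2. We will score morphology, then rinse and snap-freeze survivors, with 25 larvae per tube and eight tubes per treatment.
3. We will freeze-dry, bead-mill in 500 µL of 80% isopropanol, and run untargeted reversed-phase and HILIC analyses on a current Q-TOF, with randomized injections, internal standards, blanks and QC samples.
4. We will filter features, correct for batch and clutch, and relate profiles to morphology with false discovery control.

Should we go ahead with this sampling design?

At these concentrations, every treated group will be a mixture of affected and apparently normal larvae. That is useful, because siblings with the same exposure and different outcomes offer the best way to separate changes that accompany edema from the general response to difenoconazole. Housing and scoring them individually preserves that comparison until step 2, where 25 go into one tube.

If tubes are filled without regard to morphology, I expect about four, nine and fifteen abnormal larvae per tube at the three doses. The abnormal fraction would then track dose closely, with only modest chance variation among tubes. I doubt any later model could separate the two well, or distinguish edema from delay.

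Other risks seem reasonably covered. Balanced clutches protect against family effects, and randomized injections with QC samples address drift. Sampling survivors introduces some selection, but lethality below 15% limits it.

So I wonder whether the pooling is needed at all. Its usual justification is sensitivity, yet nothing here shows that this instrument needs 25 larvae. Extracting them in 500 µL allows 20 µL per larva, and an injection uses only a few microliters. One larva in 30 to 40 µL would give at least half the planned concentration, with enough for both separations. Handling losses and background will matter more, and I would expect to lose some weak features, but I am fairly confident that many metabolites would remain measurable, though laboratories report mixed results on how well single larvae match the coverage of pools. Sorting pools by phenotype would also help, though it would still average away severity and blur the overlap between the two defects.

I would not go ahead with the pools as written. I would keep the exposures, freeze larvae individually with their well, clutch and separate edema and delay scores, and scale down the extraction. I would then select affected and unaffected siblings within each concentration, alongside vehicle controls, and model morphology with dose and clutch included. That will mean more injections, but probably far fewer animals.

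My one precaution would be to run a dozen spare larvae individually against blanks and a conventional pool first, to confirm that coverage and precision hold at the smaller volume.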